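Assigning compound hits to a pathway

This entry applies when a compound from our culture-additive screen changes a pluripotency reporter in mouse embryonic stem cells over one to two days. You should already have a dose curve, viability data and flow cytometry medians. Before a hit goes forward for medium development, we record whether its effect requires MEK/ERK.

Most people first retest the hit in 2i. However, its CHIR99021 allows phospho-ERK to rebound from around eight hours after feeding, despite 1 µM PD0325901 and with no NANOG induction. Nanog autorepression illustrates the risk, since it survives 2i but is abolished by PD0325901 alone.

1. Make serum/LIF with 1 µM PD0325901 the deciding condition, because it sustains suppression. Run inhibitor-free, 3 µM CHIR99021 and combined controls, allowing two passages for adaptation.

2. Blot phospho-ERK and total ERK from one hour after feeding until harvest, including 8, 16 and 24 hours. Labs disagree about the rebound, so verify it locally. Titrate the inhibitors separately if suppression fails.

3. Pair compound and vehicle within each medium, because baselines shift. Calculate 1 − (treated/vehicle) from background-corrected medians in biological triplicate.

4. Confirm that the compound still engages its target where possible, since failed treatment resembles dependence.

5. Record dependence if the effect is lost only under sustained suppression, cross-checking with 2 µM SU5402 without CHIR99021. Record independence only if it survives suppression verified until harvest.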